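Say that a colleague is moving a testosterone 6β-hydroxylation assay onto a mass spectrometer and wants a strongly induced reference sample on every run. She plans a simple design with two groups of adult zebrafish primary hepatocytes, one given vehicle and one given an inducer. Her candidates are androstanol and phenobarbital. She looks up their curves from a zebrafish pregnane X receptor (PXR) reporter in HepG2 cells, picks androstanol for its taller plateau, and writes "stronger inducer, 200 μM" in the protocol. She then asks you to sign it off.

The concentration is reasonable, but the description "stronger inducer" should not be approved. The reporter is a good guide to the concentrations at which these two compounds act, yet it puts their maxima in the wrong order. In hepatocytes, phenobarbital gives roughly double the maximal 6β-hydroxylation of androstanol. Her design would never reveal this, however precise the spectrometer, because it contains only one inducer. Ask her to do the following first.

1. Seed 24-well plates with 500,000 hepatocytes per well on Matrigel (1:47), and keep them at 26°C.
2. Prepare an androstanol series centered near 20 μM and reaching about 200 μM.
3. Prepare a phenobarbital series reaching about 3 mM. Its half-maximal effect needs about 0.9 mM, so reusing the androstanol range would miss most of the response.
4. Expose for 48 hours, with vehicle and viability controls.
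5. Assay testosterone 6β-hydroxylation, express it relative to vehicle, and rank the compounds by the tops of their curves.

If she has cells to spare, she can check for depletion by refreshing the dosing medium in half the wells of each series. Faster steroid metabolism in hepatocytes than in HepG2 cells is one possible, unproven reason for the mismatch. If refreshing closes the gap, she should make it routine. If phenobarbital stays ahead, she should follow the hepatocyte order and measure the parent compound before attributing anything to metabolism. If the hepatocytes agree with the reporter from the outset, she can provisionally keep the reporter's order for this pair.

The five steps give a usable answer with or without that check. Return the protocol with a request for both hepatocyte curves, and have her make the reference sample with the inducer that gives the higher maximum in healthy cells.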